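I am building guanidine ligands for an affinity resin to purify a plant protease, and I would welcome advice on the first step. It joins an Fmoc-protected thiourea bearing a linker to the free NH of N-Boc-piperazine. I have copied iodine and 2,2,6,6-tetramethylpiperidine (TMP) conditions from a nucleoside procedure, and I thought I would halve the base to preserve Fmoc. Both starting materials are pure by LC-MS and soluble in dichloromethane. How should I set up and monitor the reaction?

Replace the TMP with plenty of N-ethylmorpholine (NEM). Iodine and base turn your thiourea into a carbodiimide. TMP, though hindered, is a secondary amine and can compete with another secondary amine for that intermediate. With morpholino partners, its adducts are the main side products, and halving the charge would leave the same rival in your flask. NEM is tertiary and cannot give a stable guanidine. Be generous, as a large excess helps the yield while sparing Fmoc.

Support for this comes from morpholinos, so your piperazine needs a pilot.

1. Start with 0.11 mmol of the piperazine in 2–4 mL of dry dichloromethane.
2. Add 30 mg of iodine, followed by 127 µL of NEM (10 equivalents).
3. Add 0.10 mmol of thiourea last, and stir at room temperature until it is consumed, checking at 15, 30 and 60 minutes.
4. Evaporate, extract with ethyl acetate, wash with aqueous thiosulfate and purify.

Look for a neutral mass 33.99 Da below the partners' combined masses. Repeat with 5 and 20 equivalents of NEM, and settle where extra base stops helping.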